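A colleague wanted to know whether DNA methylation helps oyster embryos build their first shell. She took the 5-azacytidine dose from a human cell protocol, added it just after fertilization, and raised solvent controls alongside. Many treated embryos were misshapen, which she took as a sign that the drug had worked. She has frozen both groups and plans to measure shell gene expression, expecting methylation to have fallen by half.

She should measure methylation first, because cytidine analogs transfer unreliably to invertebrate embryos. In the annelid Owenia, 5-azacytidine disrupts development without detectable demethylation, decitabine blocks cleavage, and zebularine removes only a few percent. All three poison Nematostella embryos, which tolerate strong demethylation by the non-nucleoside GSK-3484862. Oysters could differ again. She should pilot several compounds together, including GSK-3484862 near 5 µM and zebularine at 10–100 µM, with matched solvent controls. Shallow enzymatic methyl sequencing of at least three crosses will reveal the achievable loss, which should set her replication even if it is small.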